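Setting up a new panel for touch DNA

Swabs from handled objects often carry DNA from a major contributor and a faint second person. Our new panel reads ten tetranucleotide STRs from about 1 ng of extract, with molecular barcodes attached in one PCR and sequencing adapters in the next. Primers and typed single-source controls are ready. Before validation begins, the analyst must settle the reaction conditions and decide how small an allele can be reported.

Use Phusion Hot Start II as the starting barcoding enzyme, and confirm the choice by measuring stutter.

1. Combine 0.1 U enzyme, its buffer, 2.5 mM MgCl₂, 0.2 mM dNTPs, 0.5 M L-carnitine, 40–100 nM of each primer and 1 ng DNA in 10 µL. Run four cycles with six-minute annealing near 59 °C. Candidates must cope with these lean conditions.
2. Run alternatives on the same controls without varying the adapter enzyme. Datasheets do not predict slippage, and SuperFi II may give around twice Phusion's stutter despite also having proofreading and a binding domain.
3. Record the fraction of each locus's assigned reads that are one repeat short, then repeat with consensus families of at least three reads. Early errors can capture whole families, so expect the worse enzyme to remain proportionally worse.
4. Optimize the adapter enzyme last, since it can matter less despite its many cycles, even before consensus.
5. Base reporting limits on your own values, and remeasure after enzyme or lot changes. The expected gap has not been established across panels or cycling programs.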